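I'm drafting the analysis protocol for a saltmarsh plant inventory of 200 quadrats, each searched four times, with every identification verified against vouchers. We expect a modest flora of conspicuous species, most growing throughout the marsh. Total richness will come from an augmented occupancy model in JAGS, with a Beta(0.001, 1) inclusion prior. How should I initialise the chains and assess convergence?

Misidentification is what reviewers usually raise, and your vouchers deal with that. The detail I'd build the protocol around is that your species list will probably be full long before the last quadrat. In layered models, plentiful observations can tie variables together so tightly that none moves easily alone.

A hypothetical extra plant, once included, will tend to be placed in many quadrats, like its neighbours, and cannot be excluded until it has vacated them all. That may be why such fits stick. You could end up rejecting an excellent survey over one diagnostic, or trusting an interval that is narrow because nothing moved.

Write into the protocol that, under this model and prior, R-hat for richness is worst when almost no species are missed. The inclusion indicators mix very slowly, and values can exceed 1.5 or be infinite.

Initialise all recorded species as included, then switch on a different share of the augmented ones in each chain, say 0%, 30% and 100%. Use a pilot fit to estimate the fraction missed. Require convergence of the community means and variances as a separate test, and view each chain's richness trace even if the interval looks tight. Don't promise to run until richness converges. Commit instead to reporting any persistent sticking with the estimate.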